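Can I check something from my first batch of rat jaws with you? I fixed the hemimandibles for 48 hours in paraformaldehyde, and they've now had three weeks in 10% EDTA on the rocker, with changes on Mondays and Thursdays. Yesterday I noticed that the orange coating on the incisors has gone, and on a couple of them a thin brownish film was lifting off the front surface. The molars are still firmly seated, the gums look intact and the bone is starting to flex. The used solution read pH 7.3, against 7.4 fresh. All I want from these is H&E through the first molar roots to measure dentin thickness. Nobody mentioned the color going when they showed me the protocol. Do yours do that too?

Yes, that's normal for rat incisors in EDTA. The orange color is an iron-rich pigment in the outermost enamel. Mature enamel is almost entirely mineral, so it dissolves during decalcification and the color goes with it. The brownish film is leftover surface material and pigment lifting away. Dentin keeps its collagen framework and its shape, so your root measurements won't be affected, and a pH of 7.3 is fine.

Carry on with the same changes until a fine needle passes without grittiness through thick bone away from the first molar, often at three to five weeks for adult jaws. Then wash well and process for paraffin as planned.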